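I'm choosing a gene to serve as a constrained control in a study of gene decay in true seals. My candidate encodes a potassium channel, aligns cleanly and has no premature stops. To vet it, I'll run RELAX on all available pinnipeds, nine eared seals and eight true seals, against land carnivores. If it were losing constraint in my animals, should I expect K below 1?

You would be judging one group by a net result that includes another, and opposing contributions can hide each other in a net result. Some drugs barely change a receptor's current, yet inhibit it when one of their binding sites is blocked, probably because enhancement there had been masking inhibition elsewhere.

Stronger selection in eared seals could similarly mask weaker selection in true seals, so K needn't fall below 1. You might then adopt a decaying control and understate the decay of your other genes. Nor would the result necessarily look flat, as the drug response does.

With RELAX, one family can push the clade significantly above 1 while the other is significantly relaxed, so vet the gene in each separately. Label the true seals and their internal branches as test, specify the land carnivores as reference, and leave the eared seals unlabelled. Then swap the families and correct for multiple tests. Judge your candidate on the true seal estimate, rejecting it if that shows relaxation and treating a nonsignificant result as inconclusive.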